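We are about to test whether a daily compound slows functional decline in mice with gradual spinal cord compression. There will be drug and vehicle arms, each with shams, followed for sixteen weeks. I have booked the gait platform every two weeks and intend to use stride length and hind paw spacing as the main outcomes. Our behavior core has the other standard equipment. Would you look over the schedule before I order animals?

Make endpoint swimming and rotarod your motor outcomes, and test nociception whenever you record gait. A compound can protect movement while worsening pain, and the resulting cautious, wide steps could make your better arm look worse.

Starting at baseline, let all mice settle for an hour, then count withdrawals to ten touches per paw with a 0.4 g filament. More than two at baseline excludes a mouse from pain analyses. Also take the mean of three tail flicks.

At sixteen weeks, measure speed during uninterrupted swims clear of the walls in 25–30°C water, where paws bear little load. Only then start five days of slow rotarod training, 30 minutes a day, because earlier practice might rehabilitate the mice, although that is unproven. Average three runs from 3.5 to 35 rpm, stopping at 500 seconds. Where possible, verify sensory differences with dorsal horn recordings.

Compare each arm with its shams. Poor gait with stronger performance and hypersensitivity suggests guarding, which you can check with a non-sedating analgesic. Poor results on all three movement tests support weakness.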